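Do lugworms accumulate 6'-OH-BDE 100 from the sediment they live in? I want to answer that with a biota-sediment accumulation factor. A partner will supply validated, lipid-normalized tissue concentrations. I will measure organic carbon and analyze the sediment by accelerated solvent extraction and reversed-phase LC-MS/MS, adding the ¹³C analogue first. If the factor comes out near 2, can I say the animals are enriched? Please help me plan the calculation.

That depends on your sediment denominator. With this preparation, native and labeled 6'-OH-BDE 100 each give a second peak just before the parent, and routine integration leaves that signal out. Even when it is included, expect relative recovery of about half. Both points come from a single laboratory's hands-on experience, but a denominator that reads half its true value would turn a factor of 1 into 2.

Locate the two peaks from the labeled trace in each run. Add their areas in the native channel, do likewise in the labeled channel, and divide the first total by the second. Read concentrations from standards integrated the same way. Treat sites showing only the earlier native peak as tentative, because an unrelated isomer can mimic it.

Alongside the samples, extract blank sediment spiked with native compound and label, and calculate recovery as found/added.

Then divide the lipid-normalized tissue concentration by the carbon-normalized sediment concentration. Publish the factor with the sediment recovery, and with recovery near the expected half, do not claim enrichment from a value of 2.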